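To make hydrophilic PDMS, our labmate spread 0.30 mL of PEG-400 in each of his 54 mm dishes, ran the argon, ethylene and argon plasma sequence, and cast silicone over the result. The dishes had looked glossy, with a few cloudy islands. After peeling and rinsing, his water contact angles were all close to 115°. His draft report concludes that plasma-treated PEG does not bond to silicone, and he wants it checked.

The conclusion is premature, because the silicone probably never met an intact skin. His PEG was about 130 μm deep. Beyond roughly 50 μm, skins fail to close or survive casting, probably because their wrinkles cannot reach the floor for support. That explanation is inferred, but he can test the remedy by repeating the run at 20–30 μm.

Have him activate a dish in Ar/O2 plasma, weigh it, and flood it with about 2.3 g of PEG. He should drain it under vacuum for an hour, mouth downward at about 35°, and weigh it again. For his 22.9 cm² floor, the depth in micrometres is 10,000 times the retained grams divided by (1.123 × 22.9). The target is about 50–78 mg, bearing in mind that liquid on the walls inflates the figure.

Once he has tuned the draining time to that mass, he can run the same plasma sequence and cast on a skin that is matte throughout. Angles of 0–20° across the rinsed face would indicate successful transfer.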